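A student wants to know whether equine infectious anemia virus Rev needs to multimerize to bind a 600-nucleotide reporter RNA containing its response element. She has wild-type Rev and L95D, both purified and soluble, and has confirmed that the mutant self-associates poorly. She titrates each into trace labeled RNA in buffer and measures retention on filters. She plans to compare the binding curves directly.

Protein and RNA meet here in a tube, with no nuclear envelope between them. The consequence follows from how each kind of signal arises.

In cells, export requires Rev to reach the nucleus, bind RNA and assemble a working export complex. L95D disturbs localization as well as multimerization, so lost export cannot be assigned to either. That experiment calls for L95D with a C-terminal SV40 nuclear localization signal, or the milder E109K.

On a filter, signal is simply background plus a contribution proportional to bound RNA. Localization never enters the expression, so unmodified L95D is appropriate and her plan stands.

Subtracting background and scaling to saturation gives the bound fraction, f = (signal − background)/(plateau − background). For simple binding with protein concentration P in excess, f = P/(K + P), so half-saturation estimates the apparent dissociation constant K. She should fit replicate curves, allowing a Hill coefficient if needed, and compare midpoints. Similar values would mean that binding to this RNA tolerates poor self-association, while leaving its export requirements open.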